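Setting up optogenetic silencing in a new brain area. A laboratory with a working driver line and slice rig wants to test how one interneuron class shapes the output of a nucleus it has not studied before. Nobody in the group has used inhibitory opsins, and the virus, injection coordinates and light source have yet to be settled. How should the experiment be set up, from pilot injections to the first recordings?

First confirm that the driver labels the intended cells in this nucleus by comparing their density and position with marker staining. Unusually sparse or displaced labeling may mark a different cell type, so check firing properties too, against labeled cells in a familiar region. Assuming a Cre line:

- Start with Cre-dependent AAV expressing stGtACR2, a potent somatic silencer. Choose eNpHR3.0 with yellow light if intracellular chloride is high.
- Check atlas coordinates with dye, then inject 100 to 200 nL at two titers, around 10¹² and 5 × 10¹² vg/mL. Assess spread and cell health after three to four weeks.
- Patch expressing cells and find the lowest 470 nm LED intensity that blocks spiking, starting near 1 mW/mm². Watch for axonal spikes at light onset.
- Record output neurons with interleaved light and dark trials, including fluorophore-only controls.

Interneurons can be quiet in slices, so stimulate an input to give yourself activity to silence.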